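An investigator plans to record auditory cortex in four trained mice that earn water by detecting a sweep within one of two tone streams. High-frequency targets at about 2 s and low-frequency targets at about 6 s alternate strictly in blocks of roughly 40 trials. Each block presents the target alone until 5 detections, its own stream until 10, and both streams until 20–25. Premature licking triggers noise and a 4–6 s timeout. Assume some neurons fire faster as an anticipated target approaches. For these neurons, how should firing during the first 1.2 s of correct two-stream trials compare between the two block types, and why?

During the first 1.2 s, both block types present two streams and no target, so the main difference is what the mouse expects. At the end of that window, an early target is about 0.8 s away, whereas a late one is about 4.8 s away.

One concern is that 40-trial blocks might be too short for expectations to update. To erase the difference, however, the old expectation would have to survive ten successful detections of the new target before two-stream trials begin. That is unlikely in trained mice given strict alternation, unambiguous introductory trials and penalties for premature licking. Restricting analysis to correct trials further limits any carryover.

Target frequency also changes with timing, so attention to one stream could raise or lower firing according to a neuron's tuning. This may alter individual cells' differences, but reversing the overall pattern would require a strong bias toward low-frequency preference, which nothing here suggests.

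These neurons should therefore fire faster in the early, high-frequency blocks, with the gap probably widening toward 1.2 s. Their anticipatory activity is already building for a target at 2 s, while in late, low-frequency blocks most of that rise is still to come.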